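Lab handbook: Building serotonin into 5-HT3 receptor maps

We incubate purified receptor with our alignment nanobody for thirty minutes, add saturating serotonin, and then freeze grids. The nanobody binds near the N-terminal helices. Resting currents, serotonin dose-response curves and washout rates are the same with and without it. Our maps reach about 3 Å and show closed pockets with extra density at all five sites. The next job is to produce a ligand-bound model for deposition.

1. Note the binder's functional effect. A potentiator added ahead of agonist may shut an empty pocket on a subunit it touches, even from far away, although support for this is limited. Our nanobody leaves receptor behavior unchanged, so it supplies no push toward closure. Keep the standard preparation, with no extra grids for a reversed order.

2. Expect serotonin at all five sites. The concentration is saturating, the entrances are unobstructed, and the maps agree with that expectation.

3. Build the protein around each pocket before placing the ligand. This prevents density belonging to an aromatic side chain from being assigned to serotonin.

4. Fit serotonin into the remaining density and refine with geometric restraints. At this resolution, the map alone cannot define bond lengths and angles.

5. Inspect the fit, hydrogen bonds and clashes at a common contour. These routine checks help catch a flipped or misplaced ligand.

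6. Deposit the fully occupied model with the order of addition and incubation times, so that others can reproduce the sample.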